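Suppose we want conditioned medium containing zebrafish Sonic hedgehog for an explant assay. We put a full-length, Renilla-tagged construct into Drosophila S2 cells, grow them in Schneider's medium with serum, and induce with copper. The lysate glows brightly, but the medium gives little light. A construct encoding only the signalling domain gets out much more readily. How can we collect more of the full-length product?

You may want to blame the lipid anchor, but first ask whether the protein ever acquired it. Hedgehog matures by cleaving itself, and that reaction consumes cholesterol. Insect cells make no sterols, so overexpression can outrun what serum provides. The leftover precursor sits largely in the endoplasmic reticulum, lighting up your lysate.

So feed the cells cholesterol, both before and during expression. After transfection, add a water-dispersible concentrate at the supplier's 1× strength for five days, renewing it at each medium change. Then induce for 36 hours in fresh medium with 1× cholesterol and 100 µM copper sulfate. Treat both constructs alike.

The evidence comes from fly Hedgehog fusions, so check the fish protein at 0, 0.5×, 1× and 2×, with a carrier-only control. Blot lysates for the signalling domain and calculate processed/(processed + precursor). Take the lowest dose at which that fraction levels off in healthy cells. If cholesterol was limiting, cleavage and the medium-to-lysate ratio will rise together, while release of the truncated protein, which needs no cleavage, will not.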